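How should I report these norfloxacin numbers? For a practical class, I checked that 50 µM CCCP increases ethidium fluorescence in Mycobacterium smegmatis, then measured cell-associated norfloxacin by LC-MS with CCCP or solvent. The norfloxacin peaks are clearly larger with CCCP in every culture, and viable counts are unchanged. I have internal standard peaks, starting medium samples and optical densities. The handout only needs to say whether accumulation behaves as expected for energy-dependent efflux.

**Best answer**

Normalize each sample first, so that differences in cell quantity cannot explain the larger peaks. Divide the pellet and starting medium signals by their internal standard signals, then calculate A = pellet signal / (starting medium signal × optical density). For each independent culture, take A(CCCP) / A(solvent), and report those ratios with a confidence interval.

This assay becomes hard to interpret when ethidium responds and the antibiotic stays flat. A CCCP dose that works for the dye can miss proton-driven export of another compound, so that outcome calls for transporter knockdowns, comparisons of live and fixed cells, and complementation. Your norfloxacin itself rose, which leaves you no negative result to explain and no need for that work in this handout.

If the increase survives normalization, use the ordinary reading: "CCCP increased norfloxacin accumulation, consistent with energy-dependent efflux." Show ethidium as the positive control, and include the viable counts as evidence against simple killing. Keep the words "consistent with", because CCCP affects the whole cell and does not identify a particular pump.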